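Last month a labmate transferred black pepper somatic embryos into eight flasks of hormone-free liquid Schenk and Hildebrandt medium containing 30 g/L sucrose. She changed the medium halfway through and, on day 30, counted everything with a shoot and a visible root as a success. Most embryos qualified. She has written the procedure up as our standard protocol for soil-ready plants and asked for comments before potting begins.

Calling these plantlets soil-ready would probably overstate the usable output about twofold. Her score treats a frail root and a strong one alike. Pepper converted in sucrose tends to be glassy and weakly rooted, and around half may fail to harden even after a passage on solid charcoal medium.

The protocol should specify 30 g/L glucose in place of all sucrose at conversion. This produces thick, branched taproots and allows direct potting with very few deaths. Multiplication should remain on 10 g/L sucrose.

Support for the change comes from one laboratory, so she should confirm it with at least three fresh flasks per sugar on her existing schedule. On day 30, she should rate taproot thickness, branching and glassiness, then pot both sets in equal parts sand and potting soil. The pots need moistened clear bags for 15 days, at about 25°C and 70% room humidity under 16-hour days. Her measure of success should be the fraction converted multiplied by the fraction surviving, and approval should wait for that figure.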